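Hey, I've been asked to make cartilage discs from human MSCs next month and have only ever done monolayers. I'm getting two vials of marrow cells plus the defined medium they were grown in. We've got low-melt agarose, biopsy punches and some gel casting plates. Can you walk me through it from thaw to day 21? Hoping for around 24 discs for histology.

I'd cast a 2% agarose slab at 20 million cells/mL and punch 4 mm discs. Marrow MSCs grown serum-free can die in agarose within ten days in standard chondrogenic medium, so keep a little of their defined medium in every feed. Order TGF-β3, a live/dead kit and backup microwell plates, and allow five weeks overall.

Thaw at 37°C, dilute, spin at 300 g for five minutes and seed at 5,000 cells/cm² in their defined medium, with any coating it requires. Passage at 80% confluence using TrypLE, aiming for 30 million cells within two passages. Keep different donors separate.

Chondrogenic medium is high-glucose DMEM with 5% of their defined medium, 1% ITS+, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 40 µg/mL proline, 1 mM pyruvate, antibiotics and freshly added 10 ng/mL TGF-β3. The 5% is a starting point for SPE-IV medium, and others may need adjusting.

At the first split, try small gels with and without that 5% and check viability on day 10. If both are poor, use fibrin with aprotinin, or embed small clusters to provide cell contact. Form these in microwells in chondrogenic medium a day or two before casting, at 100 to 200 cells per cluster.

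Autoclave 4% low-melt agarose in PBS and equilibrate it in a 39°C bath, since hot agarose kills cells. Suspend 24 million cells in 0.6 mL warm medium, mix with 0.6 mL agarose using a wide-bore tip, and cast immediately between sterile plates spaced 1.5 mm apart. After 20 minutes at room temperature, punch about 30 discs, which leaves you spares. Also spin down three pellets of 250,000 cells as positive controls for differentiation.

Culture each disc in 1 mL in an untreated 24-well plate, feeding three times weekly. Stain halved spares for viability on days 1, 7 and 14, because neither an early check nor healthy pellets will reveal delayed death in the gels.

On day 21, fix overnight in formalin, embed in paraffin and stain with Alcian blue or safranin O, plus collagen II antibody. Expect any matrix mainly around the cells at this age. Collagen II may still be entirely inside them, so absent matrix doesn't prove failure. A little eosin during processing makes the discs easier to find in the wax.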